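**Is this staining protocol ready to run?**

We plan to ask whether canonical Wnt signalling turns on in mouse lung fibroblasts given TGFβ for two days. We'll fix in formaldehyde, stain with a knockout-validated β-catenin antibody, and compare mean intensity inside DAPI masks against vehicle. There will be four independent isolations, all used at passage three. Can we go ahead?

**Best answer**

Most people would question antibody specificity, but knockout validation addresses that.

My concern is that your groups may differ in another quantity that feeds the readout, and whichever has more of it will win regardless of your hypothesis. Network biologists meet this when disease genes seem unusually connected, partly because they belong to functional classes that are unusually connected anyway.

For you, that quantity is β-catenin per cell. A general increase would brighten the DAPI-masked area and pass for pathway activation.

In human intestinal fibroblasts, TGFβ can raise nuclear and even "active" β-catenin without inducing canonical transcription. Results elsewhere are mixed, so in mouse lung this is a suspicion to test. Before running, add a whole-cell stain, secondary-only wells, and APC knockdown with its non-targeting control. Calculate background-corrected nuclear over cytoplasmic intensity for each cell, and compare treatments within each isolation. Knockdown should increase that ratio. Claim activation by TGFβ only if nuclear intensity and the ratio both rise, and Axin2 expression agrees.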